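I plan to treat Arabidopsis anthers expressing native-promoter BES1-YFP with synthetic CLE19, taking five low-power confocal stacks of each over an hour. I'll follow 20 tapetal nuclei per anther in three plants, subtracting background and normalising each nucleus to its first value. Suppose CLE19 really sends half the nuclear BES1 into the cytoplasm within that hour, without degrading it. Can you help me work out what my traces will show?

Nuclear YFP intensity is approximately proportional to the concentration of tagged BES1. If half leaves while nuclear volume stays constant, the background-subtracted signal halves, and normalising to the first value removes differences in starting brightness.

Bleaching or handling stress could also lower the signal. However, mimicking a halving would require a loss of about 16% in each of the four intervals, whereas low-power imaging of YFP would more likely cost a few percent per stack. A rough total loss of 10% would only move the endpoint from 0.50 to 0.45. There is also no particular reason for a peptide at ordinary working concentrations to dim YFP nonspecifically. Anthers given vehicle or an inactive peptide and imaged identically would measure these effects.

Exported BES1 could blur back into the nuclear measurement because tapetal cells are small and lie beneath several wall layers. Their nuclei are still several micrometres across, and the exported protein is diluted in the cytoplasm, so measuring the nuclear interior in its central plane should keep this contribution modest. Background should come from outside the expressing cytoplasm, since that compartment will brighten.

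The traces should therefore start at 1 and fall to roughly 0.5 by the end of the hour, with scatter between nuclei and possibly a lag while the peptide penetrates. The cytoplasm should brighten more subtly, and whole-cell fluorescence should stay nearly constant. That last measurement is what would distinguish export from degradation, which would give the same nuclear traces.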